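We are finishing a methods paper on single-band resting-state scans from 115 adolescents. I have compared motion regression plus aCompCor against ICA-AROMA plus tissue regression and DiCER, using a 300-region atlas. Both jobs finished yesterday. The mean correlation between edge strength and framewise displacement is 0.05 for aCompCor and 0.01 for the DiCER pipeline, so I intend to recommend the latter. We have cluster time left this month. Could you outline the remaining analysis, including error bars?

Spend that cluster time repeating the ICA-AROMA pipeline before you recommend it. ICA begins at a random point, so each run removes somewhat different components, and DiCER compounds the difference. In a cohort like yours, signed mean QC-FC, your motion correlation, can wander over a range of roughly 0.1. Your gap is only 0.04. Neither freezing the seed nor bootstrapping yesterday's output would expose this.

1. Keep the participants, minimal preprocessing, atlas and DiCER settings fixed. Retain your aCompCor result, which is deterministic on fixed inputs.
2. Launch about ten ICA-AROMA runs per adolescent, saving a different seed for each. Compare the decompositions to make sure that caching or a default seed has not duplicated them.
3. Take every repetition through newly estimated tissue regression and DiCER, followed by filtering and connectivity.
4. Calculate signed mean and median absolute QC-FC for each repetition, since the signed mean allows cancellation. Averaging the matrices beforehand would test a different pipeline.
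5. Publish each summary's mean, lowest value and highest value. With K repetitions and standard deviation s, the algorithmic standard error is s/√K. Add runs until it is small beside the gap between pipelines. Readers who run your pipeline once will still face the whole range.
6. If aCompCor lands inside that range, say that the winner depends on the run. For sampling error, bootstrap the run-averaged difference, drawing the same adolescents for both pipelines.
7. In every repetition, check the rank correlation of QC-FC with inter-regional distance, measure preserved signal such as network structure, and redo any behavioral analysis.
8. Make this assessment for one to five DiCER iterations. More iterations can tighten the QC-FC distribution while harming distance dependence, stability and prediction.

Evidence on the size of this variation is limited, and absolute summaries may behave differently, so base your recommendation on the spread you measure.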